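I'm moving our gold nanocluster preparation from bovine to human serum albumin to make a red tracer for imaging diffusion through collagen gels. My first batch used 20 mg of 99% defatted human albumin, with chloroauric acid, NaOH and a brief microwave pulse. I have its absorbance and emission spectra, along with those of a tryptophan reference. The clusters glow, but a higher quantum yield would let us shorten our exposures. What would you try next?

Try restoring the fatty acids that defatting removed. With bovine albumin, six palmitic acid molecules per protein lift quantum yield by around a quarter, even when added just after synthesis. Human albumin needs its own test.

Halve a fresh batch. Give one half, containing 10 mg of protein, 15 µL of 15 mg/mL palmitic acid in ethanol, and give the other 15 µL of ethanol. Compare integrated red emission divided by absorbance at equal ages.

When reordering, put ≥98% purity first, and choose albumin that retains its fatty acids unless you intend to supplement.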